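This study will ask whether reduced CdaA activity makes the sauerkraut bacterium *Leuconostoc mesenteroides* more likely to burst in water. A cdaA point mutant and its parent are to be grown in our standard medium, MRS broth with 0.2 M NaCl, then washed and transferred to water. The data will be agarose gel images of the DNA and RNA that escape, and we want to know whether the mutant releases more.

The NaCl in the standard medium needs attention. In cefuroxime-sensitive *Lactococcus lactis* mutants with a partial cdaA defect, salted growth reduces later lysis in water despite washing, and can hide the difference from the wild type. That effect is not established in *Leuconostoc*, so a comparison of media will come before the main experiment.

1. Prepare the standard medium and unsalted glucose-yeast extract (GY) broth. A liter of GY contains 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4.
2. Grow mutant and parent in each medium, giving four cultures. Harvest each when it reaches an OD600 of about 0.5 by pelleting 1.5 mL.
3. Wash the pellets in 0.1 M K2HPO4, pH 6.5, with 10 mM MgSO4. Wash again in the same buffer at one-tenth strength, and retain both washes.
4. Resuspend each pellet in 100 µL of pure water and centrifuge within 1 minute, keeping the timing alike for all tubes.
5. Load 20 µL of each supernatant on a single agarose gel, placing each mutant sample beside the parent from the same medium.

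The comparison will be made within each medium. Visibly stronger DNA and RNA bands from the mutant will count as separation of the strains. Matching lanes from salted MRS alone will not be taken to mean that the mutant is normal.

If neither strain yields bands, we will run the retained washes to look for early lysis, along with deliberately lysed cells to confirm detection. If the assay works but neither medium separates the strains, we will report no detectable difference under these conditions.

If the standard medium separates them, the main experiment will stay in it. If only unsalted GY does, both strains will be grown in GY for the rest of the study.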